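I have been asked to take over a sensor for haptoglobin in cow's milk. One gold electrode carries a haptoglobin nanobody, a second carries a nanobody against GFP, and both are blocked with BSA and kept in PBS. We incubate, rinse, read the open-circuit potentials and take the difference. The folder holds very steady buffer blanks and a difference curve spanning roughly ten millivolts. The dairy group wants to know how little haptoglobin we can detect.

What catches my eye is that every stability check was protein-free, while milk is full of protein. A BSA-blocked control can rise in potential after touching proteins that then wash off. Subtracting that rise would inflate a downward binding response or shrink an upward one, and our curve has few millivolts to spare.

I will therefore replace the PBS storage. Both electrodes will sit overnight at 4 °C in 10 nM lysozyme in 1× PBS, which should quiet the control and leave binding intact. Next come a PBS rinse, 15 minutes in blank sample buffer at room temperature, and a rinse and baseline in 0.001× PBS. Samples get 15 minutes at physiological ionic strength and the same rinse and reading.

The recipe has little testing behind it, so I will challenge treated and untreated spare controls with haptoglobin-free milk and all the standards. Treated controls must stay within blank scatter, while the sensing electrode still follows haptoglobin. My detection threshold will lie three standard deviations beyond the protein-exposed control mean, in the binding direction.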